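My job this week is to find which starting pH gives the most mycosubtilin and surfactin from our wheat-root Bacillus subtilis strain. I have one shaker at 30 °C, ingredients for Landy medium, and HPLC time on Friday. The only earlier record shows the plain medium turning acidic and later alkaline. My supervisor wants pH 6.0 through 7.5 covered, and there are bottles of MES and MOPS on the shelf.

The pKa values tempt me to put MES in the lower flasks. But 100 mM MES can inhibit production of both compounds, costing something like five-sixths of the mycosubtilin, and I would end up blaming acidity. Its slightly steadier pH is not worth that risk.

I will therefore make every test medium with 100 mM MOPS, set the pH at 30 °C, and filter it. Triplicates at 6.0, 6.5, 7.0 and 7.5 will sit beside unbuffered controls. Little is known about how widely strains share this sensitivity, so one extra MES set at 6.5 will tell me about ours.

MOPS has only about a quarter as much capacity at 6.0 as at 7.0. I must report those values as starting points and show the actual curves.

A two-day endpoint could miss late surfactin, while a single late endpoint could miss the mycosubtilin peak. I will sample morning and evening for pH, biomass and both products for three days or more. My recommendation will pair a pH with a harvest time for each compound.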